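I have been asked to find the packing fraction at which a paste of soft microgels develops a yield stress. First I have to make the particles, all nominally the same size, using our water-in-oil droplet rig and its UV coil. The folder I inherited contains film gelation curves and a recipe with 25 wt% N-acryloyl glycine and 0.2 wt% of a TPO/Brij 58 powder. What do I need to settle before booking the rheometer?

Packing depends on size spread, so droplet formation comes first. That powder is mostly surfactant, and even 0.1 wt% can lower interfacial tension enough to cause jetting. Films would never have shown this.

I want the lowest loading that gels reliably, so I will start at 0.001 wt% of whole powder. To cure with so little, I will hold the monomer at 25 wt% and make illuminated volume divided by total flow about 20 minutes. This is untested on our rig, so I will check diameters and FTIR conversion, extending the coil first if curing falls short.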